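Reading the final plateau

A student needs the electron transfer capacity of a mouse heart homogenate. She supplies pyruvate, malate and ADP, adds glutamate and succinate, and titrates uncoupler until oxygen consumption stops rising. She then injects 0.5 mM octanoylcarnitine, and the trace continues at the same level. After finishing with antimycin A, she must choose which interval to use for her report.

Late octanoylcarnitine can depress uncoupled respiration in permeabilized human platelets and blood mononuclear cells using NADH-linked substrates, so their capacity is measured without it. This sample, however, is mouse heart, where that inhibition has not been reported, and its trace stays level through the injection. The usual reading is therefore right.

The student should average a stable stretch of the final uncoupled plateau, subtract the antimycin-resistant rate and normalize to tissue mass. She can report this as electron transfer capacity with the substrates supplied, and she needs no separate run.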